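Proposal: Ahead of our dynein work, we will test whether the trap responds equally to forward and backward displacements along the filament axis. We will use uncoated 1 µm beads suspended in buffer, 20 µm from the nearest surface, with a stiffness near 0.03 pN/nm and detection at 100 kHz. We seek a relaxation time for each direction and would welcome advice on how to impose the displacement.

Review: Extra drag from the coverslip is the customary concern, but it is slight at this distance and equal both ways.

Jumping the trap would mean comparing directions after an abrupt load, which can mislead when the thing loaded retains some effect of the jolt. A dynein stalk fragment bound to a microtubule shows an asymmetry after jumps that slow ramps don't reproduce, possibly because the spike alters the bond. That requires a bond to alter. These beads are bare and free in solution, and their return is governed by trap stiffness and viscous drag.

Use ordinary square-wave jumps of about 50 nm, allowing 10 ms between them. Average several hundred responses in each direction and fit an exponential to each average. The time constant is drag divided by stiffness, so compare the two constants directly.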